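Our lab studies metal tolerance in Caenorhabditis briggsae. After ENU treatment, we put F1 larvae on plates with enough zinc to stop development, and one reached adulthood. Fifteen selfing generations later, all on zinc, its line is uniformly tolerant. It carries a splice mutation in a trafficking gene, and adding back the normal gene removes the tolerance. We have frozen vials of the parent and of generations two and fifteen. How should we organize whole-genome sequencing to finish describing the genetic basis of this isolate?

Sequence generation two alongside the parent, and keep heterozygous variants in the analysis. Use generation fifteen only for comparison.

Your first adult presumably had just one copy of the splice mutation. If that allele is recessive, tolerance may have required a second heterozygous loss of function in the same pathway. Zinc would then favor splice homozygotes, which need no help, and a partner in an essential gene could be shed. Uniform tolerance and successful rescue are both expected even after that has happened.

1. Extract DNA as soon as the early vial recovers, without backcrossing, and refreeze some animals. Every extra generation risks further loss.

2. Subtract parental variants and retain missense, nonsense, splice and frameshift changes at either zygosity. Accept read fractions well under one half. Never reject a call because the gene is essential or because generation fifteen lacks it.

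3. Map to reduce the list, then knock down all remaining genes on zinc, even if the trafficking gene scores first. Standard C. briggsae responds poorly to feeding RNAi, so inject the RNA into wild type. Incomplete knockdown can reveal an essential partner, whereas no effect is uninformative.

4. Edit the splice change into the parent and assay heterozygotes and homozygotes. If heterozygotes develop as your founder did, you can stop. If only homozygotes do, pursue the partner.

5. Cross in each promising allele and plate large numbers of double heterozygotes and both single heterozygotes at the original zinc concentration. Adults appearing only among the doubles support the interaction, even if they are few and thin.

6. Hold lethal or sterile alleles over a balancer where one exists, or genotype carriers each generation. Check again after every thaw.

The case for partner loss rests on one C. elegans isolate with an inferred founder genotype, so treat it as a possibility to test in your species.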